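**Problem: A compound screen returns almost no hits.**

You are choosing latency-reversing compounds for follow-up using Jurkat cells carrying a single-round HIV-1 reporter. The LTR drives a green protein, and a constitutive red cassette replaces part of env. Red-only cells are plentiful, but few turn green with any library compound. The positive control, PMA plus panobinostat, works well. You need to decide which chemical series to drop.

**Possible cause:** A cassette between the tat/rev coding exons can starve the provirus of Tat and Rev, making useful compounds appear inactive. Your control can overcome Tat deficiency, so its success does not clear the reporter.

**Confirm:** Findings vary among laboratories, so test your vector. Transfect it beside its parent and quantify spliced tat/rev RNA, normalized to gag. Suspect the construct if that ratio is low, PMA/ionomycin works poorly, and added Tat turns red-only cells green.

**Remedy:**

1. Relocate the cassette past the second tat and rev exons, around the env/nef junction, giving up Nef.
2. Keep env inactive through its own internal deletion. Retain the splice sites, Rev response element, polypurine tract and 3′ LTR.
3. Recheck tat and rev individually, because this position can also alter expression.
4. Titrate both vectors, since heavier infection lowers apparent latency. Plot double-positive cells divided by all red cells against percent red, and compare Deming fits where infection levels overlap.
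5. Rescreen with the validated reporter before discarding any series.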